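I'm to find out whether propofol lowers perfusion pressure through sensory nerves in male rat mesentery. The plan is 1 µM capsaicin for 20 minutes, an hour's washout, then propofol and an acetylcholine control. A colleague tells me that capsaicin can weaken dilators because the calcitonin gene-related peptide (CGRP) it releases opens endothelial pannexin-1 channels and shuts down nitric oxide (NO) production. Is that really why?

For the NO loss, that explanation is established in this preparation. It requires CGRP from sensory nerves, which opens those channels. Whether it would explain a weaker propofol response is only a possibility, so I need to separate lost NO from lost nerve function.

My planned control won't do that. At one hour, acetylcholine-evoked NO is almost gone, but a prostanoid makes total relaxation look normal.

I'll perfuse 10 µM indomethacin for 15 minutes and keep it present, contract with 70 mM KCl replacing equimolar sodium, and give 100 nM acetylcholine for one minute. I'll compare relaxation, as a percentage of the pressure rise, in capsaicin and vehicle beds at propofol's time point.

If it holds up, I can proceed. If it drops, normal relaxation to the NO donor SNAP (300 nM, two minutes) places the deficit in the endothelium. I'll then call any lost propofol response "capsaicin-sensitive" and test it in phenol-denervated beds against shams, remembering that phenol also damages sympathetic nerves, before I claim a neural mechanism.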